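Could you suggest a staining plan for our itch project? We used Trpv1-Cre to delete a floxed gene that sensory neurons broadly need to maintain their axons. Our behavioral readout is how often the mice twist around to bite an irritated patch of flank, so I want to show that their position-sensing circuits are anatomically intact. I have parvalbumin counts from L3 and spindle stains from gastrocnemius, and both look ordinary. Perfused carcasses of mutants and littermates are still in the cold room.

Ordinary results like yours can arise either because all proprioceptors are healthy or because the affected ones lie elsewhere. Proprioceptors express different genes according to their target muscle, and some destined for the back switch on Trpv1 in the embryo. Cre can permanently delete your gene in those cells. Gastrocnemius receives none of their endings, and only around one L3 proprioceptor in ten serves the back.

Return to the carcasses and take three more tissues from both genotypes. Since your gene maintains axons, give the endings priority. Stain erector spinae for VGLUT1 and neurofilament, and total the innervated spindles and tendon organs in matched regions. Next, stain spinal cord for VGLUT1 and ChAT, scoring boutons on median column motor neurons separately from those on lateral column neurons. Finally, count cells positive for both parvalbumin and Runx3 in T6-T9 ganglia.

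Fewer back endings and median column boutons, with normal limb values, would mean that reduced twisting might reflect trunk control as well as itch. Whether such damage alters this behavior needs its own test.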